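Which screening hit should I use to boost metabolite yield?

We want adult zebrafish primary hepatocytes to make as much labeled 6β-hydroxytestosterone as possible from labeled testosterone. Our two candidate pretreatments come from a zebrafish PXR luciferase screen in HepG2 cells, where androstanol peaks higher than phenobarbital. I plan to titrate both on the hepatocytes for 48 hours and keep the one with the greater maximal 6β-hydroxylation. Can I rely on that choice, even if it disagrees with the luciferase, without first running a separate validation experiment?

Yes. You will be measuring the reaction you need in the cells that will carry it out, so your ranking holds whatever makes the two systems disagree.

Do expect them to disagree. Phenobarbital has the lower luciferase peak, yet its maximal testosterone 6β-hydroxylation in hepatocytes is roughly double that of androstanol. Picking the brighter hit would leave you with about half the activity.

What matters most is giving phenobarbital enough range. Its half-maximal concentration is near 0.9 mM, so a screening series that ends at 100 μM misses most of the induction. Carry it up to about 3 mM. For androstanol, put the middle of the series near 20 μM and the top near 200 μM. Your luciferase curves are useful here, as they are a good guide to the concentrations at which both compounds act.

Keep the 48-hour exposure, include vehicle wells, and measure viability alongside activity. Use testosterone for the titration, since a ranking belongs to its substrate. Then pretreat your production wells with the winner, at the concentration that gives its maximum.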